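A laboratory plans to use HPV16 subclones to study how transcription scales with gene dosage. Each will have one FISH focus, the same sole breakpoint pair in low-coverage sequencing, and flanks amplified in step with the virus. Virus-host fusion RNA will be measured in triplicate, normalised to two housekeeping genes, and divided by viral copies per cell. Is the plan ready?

The numerator comes from one source, while the denominator counts every source. Such a ratio falls whenever unrecognised members swell the count.

The fusion RNA reports the mapped virus-host array, but the count would include any virus-only array, whose mere two host junctions probably help it evade sequencing. Output per copy would be understated, perhaps suggesting silencing where there is none.

Matching amplification, one focus and one breakpoint pair cannot certify a single array, so each subclone needs its copies partitioned at the passage used for RNA. Run a viral-probe Southern with a non-cutter for episomes and a single cutter to resolve junction bands from 7.9 kb repeats. Multiply total copies by the junction bands' signal fraction. Check this against the highest alternating counts among about a hundred virus-positive fibers in two-colour fiber-FISH, recording virus-only fibers too, and use the checked figure as the denominator.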